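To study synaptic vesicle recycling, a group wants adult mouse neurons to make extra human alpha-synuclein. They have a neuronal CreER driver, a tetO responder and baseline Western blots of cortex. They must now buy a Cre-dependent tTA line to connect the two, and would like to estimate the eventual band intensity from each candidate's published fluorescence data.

Transgenic protein appears only when excision, tTA production and responder activation all succeed. The band therefore represents endogenous protein plus a term proportional to the product of three efficiencies. One zero erases that term, however strong the promoter or bright the reporter in another cross.

Choose, then, from the nearest complete combination. With neuronal CreER and tetO-APP, ROSA-LNL-tTA doubles or triples APP, whereas ztTA can add nothing detectable. Try ROSA-LNL-tTA first. That thinly supported ranking may not transfer to synuclein, so blot about four induced triples with a human-specific antibody and positive and negative controls before expanding.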